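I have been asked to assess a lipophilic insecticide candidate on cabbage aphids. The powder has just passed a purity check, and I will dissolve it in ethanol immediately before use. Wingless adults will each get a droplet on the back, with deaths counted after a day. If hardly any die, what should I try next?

Degraded compound is most people's first thought, but verified powder and fresh solutions make that unlikely.

What strikes me is that the dose must find its own way through a dense covering. Sheltered targets respond weakly however good the agent is. Protein aggregated on beads yields fewer identifications after a long, cool enzyme digest than after a short, hot one, possibly because the enzyme cannot get in. My aphids' wax could give similar shelter, and I might abandon a useful candidate.

In citrus psyllids, a completely dissolved insecticide can look inactive without a little nonionic surfactant. I can only suspect that in aphids, but I will test it before another solvent or a higher dose. I will repeat the same doses with and without 0.01% Tween-80, each series with matching controls. If killing appears only with Tween, and its controls lose under 10%, it goes into all later doses and controls.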